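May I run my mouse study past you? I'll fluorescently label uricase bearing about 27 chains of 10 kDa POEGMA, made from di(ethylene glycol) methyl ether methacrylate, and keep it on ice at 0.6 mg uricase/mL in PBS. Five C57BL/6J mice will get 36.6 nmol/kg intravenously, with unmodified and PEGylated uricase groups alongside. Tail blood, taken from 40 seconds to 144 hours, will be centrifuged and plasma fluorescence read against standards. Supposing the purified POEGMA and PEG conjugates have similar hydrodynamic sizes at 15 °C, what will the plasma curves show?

Similar hydrodynamic sizes would normally suggest similar circulation, but your measurement was made at 15 °C, and the monomer matters. POEGMA with only two ethylene glycol units per side chain has a cloud point of roughly 26 °C in water, usually a few degrees lower in saline. It will look well behaved on ice and during sizing, while the mouse is more than ten degrees above that transition. PEG remains soluble at both temperatures.

Could the protein or dilution rescue it? A charged protein can raise the transition, but 27 chains make this conjugate about two-thirds polymer by mass, with the chains crowded together. Your dose is about 5 mg/kg of uricase, or roughly 170 μL for a 20 g mouse, so blood dilutes it only about tenfold, from 4.4 μM to around 0.5 μM. That would probably shift the transition by a few degrees, short of what you need. The bolus also warms as it mixes, and even without bulk separation, collapsed chains would make a sticky coat that shields poorly.

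Sample handling adds a second distortion. Aggregates in warm blood may pellet with the cells, whereas chilling can redissolve them. Plasma fluorescence could therefore depend on processing temperature, and soluble standards would not correct for this.

I expect unmodified uricase to clear within hours and PEG-uricase to decline over days. The POEGMA conjugate will most likely aggregate, giving low, erratic early recovery and a rapid fall as it lodges in the liver, spleen and possibly lung capillaries, perhaps followed by a low tail from redissolution. Its fitted half-life would not describe a soluble conjugate. Before dosing mice, measure turbidity and particle size from 15 to 42 °C in PBS and plasma, at injection and circulating concentrations. If it transitions near or below 37 °C, switch to the tri(ethylene glycol) monomer, whose polymer clouds at roughly 50 °C, and recheck the conjugate.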